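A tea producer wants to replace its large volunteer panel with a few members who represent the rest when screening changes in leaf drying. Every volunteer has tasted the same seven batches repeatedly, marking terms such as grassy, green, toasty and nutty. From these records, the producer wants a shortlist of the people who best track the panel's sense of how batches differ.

Model a person's selection proportion as p(batch, word) = baseline(word) + change(batch, word), with personal habit deciding which words carry the change. Subtracting baselines leaves that choice intact, so word correlations reward conventional vocabulary.

Now take d(a,b) = √Σ[p(a, word) − p(b, word)]², summing over words within one person. Baselines cancel, and swapping word labels leaves the sum unchanged.

Therefore, compute everyone's 21 unique batch distances, correlate these between people, and shortlist those with the highest mean correlation. Confirm the choice on fresh batches, since this use is unproven.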